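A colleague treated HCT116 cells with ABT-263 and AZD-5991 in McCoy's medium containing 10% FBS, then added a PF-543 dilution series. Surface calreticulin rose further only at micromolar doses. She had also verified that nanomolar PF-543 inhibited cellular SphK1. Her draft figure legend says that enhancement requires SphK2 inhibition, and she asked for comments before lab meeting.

The legend should leave the isoform unassigned. Her FBS supplies sphingosine-1-phosphate (S1P), so the cells may keep receiving SphK1's product while the enzyme is fully blocked. Her inhibition control cannot exclude this.

She should repeat the treatments in 5% delipidated FBS, after plating for 24 hours in complete medium and rinsing, with 5% ordinary FBS alongside. Each medium needs a submaximal stimulus. For the delipidated arm, she can start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991 for 20–24 hours. She should titrate PF-543 with and without stimulus and divide each combination signal by the stimulus-only signal from the same medium.

The deciding dose is 100 nM. Enhancement there would support SphK1 inhibition being sufficient in delipidated serum. A continuing micromolar requirement, with SphK1 inhibition confirmed, would favor SphK2 or another target.

Evidence for masking is limited to one cell line, and delipidation removes more than S1P. She can check whether albumin-bound S1P, restored to the level measured in her ordinary medium, suppresses any nanomolar effect.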